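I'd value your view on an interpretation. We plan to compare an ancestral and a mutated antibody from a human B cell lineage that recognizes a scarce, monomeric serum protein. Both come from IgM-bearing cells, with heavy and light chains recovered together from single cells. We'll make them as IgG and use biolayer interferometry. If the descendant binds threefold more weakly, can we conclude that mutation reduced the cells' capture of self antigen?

Wrong chain pairing would be most reviewers' first thought, but single-cell recovery answers it. The larger gap is that you would measure a reformatted molecule and draw conclusions about the original. Reformatting needn't affect two variants equally, so a modest difference can vanish or change sign.

Your data would describe free IgG, while your claim concerns IgM on a cell. Anti-insulin clones can reverse across that divide, though few have been examined and no cause is established. I can only suspect it for your antigen, but you might report a retreat from self-reactivity in cells that actually capture more.

Soluble affinity alone can misrank B cell receptors, monomeric antigen notwithstanding. Put both into one B cell line as membrane IgM, include a nonbinder, and gate on matching Fab-stained receptor levels. Titrate from the serum concentration to saturation, and measure release in excess unlabeled antigen. Claim reduced capture only if the descendant is less occupied at the serum concentration.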